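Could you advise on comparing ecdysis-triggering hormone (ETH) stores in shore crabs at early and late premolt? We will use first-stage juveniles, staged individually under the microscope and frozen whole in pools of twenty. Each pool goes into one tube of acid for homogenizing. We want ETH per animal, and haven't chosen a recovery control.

Mixed stages would be most people's worry, but you are staging each animal. Comparing stores also raises the question of whether collection discards a target-rich portion, as when sequencing analysts delete reads from a second gene and undercount the species that mostly yield it.

That bias requires something to be left out. With dissected crab pericardial organs, the ETH-rich bars are easily lost near the molt, mimicking up to about 95% depletion, and an evenly distributed peptide cannot reveal it. Your animals enter the tube whole, so every ETH-containing region goes in too.

An ordinary spike control will serve. Split a homogenate from each stage, add a known amount of synthetic ETH to one half, and process both to estimate recovery. Then assay your pools as usual and report ETH per animal.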